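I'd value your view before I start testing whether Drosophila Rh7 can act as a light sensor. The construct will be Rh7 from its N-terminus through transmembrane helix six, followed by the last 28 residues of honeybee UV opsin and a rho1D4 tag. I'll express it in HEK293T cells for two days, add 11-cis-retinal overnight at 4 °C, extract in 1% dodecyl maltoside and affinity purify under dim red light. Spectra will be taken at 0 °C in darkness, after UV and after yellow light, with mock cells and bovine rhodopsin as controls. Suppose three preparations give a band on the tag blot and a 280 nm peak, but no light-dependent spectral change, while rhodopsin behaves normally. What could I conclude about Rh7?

The meaning of a negative result depends on whether this construct could form a pigment at all. Opsins bind retinal through a Schiff base to a lysine in transmembrane helix seven, equivalent to Lys296 in bovine rhodopsin. Your Rh7 sequence stops after helix six, and the last 28 residues of the honeybee opsin are cytoplasmic tail, which supplies neither that helix nor its lysine. You would therefore lose the attachment site and one wall of the binding pocket, along with helix eight. That should abolish pigment formation, however long you incubate with retinal.

Your controls would not reveal this. A truncated or misfolded protein can still carry the rho1D4 tag, bind the resin and give a band, while absorbance at 280 nm needs only aromatic residues. Bovine rhodopsin shows that the retinal, purification and optics work, but it has its own intact pocket.

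One might also worry that a foreign tail would shift the spectrum away from that of native Rh7. However, colour is set mainly by residues surrounding the chromophore within the membrane. A true tail swap should have little effect on absorption and would hardly erase every light response, so borrowing the tail is reasonable provided that the junction is moved.

You could conclude nothing about whether native Rh7 senses light, because three unresponsive preparations are what this construct should give either way. Before starting, rebuild it to retain Rh7 through helix seven and the short cytoplasmic helix eight, replacing only the tail beyond that, and confirm by alignment that the retinal-binding lysine is present. Run tagged full-length Rh7 alongside if it expresses well enough. Then look for a chromophore band absent from the mock and for difference spectra after UV and yellow light. A reproducible change would establish a photopigment, with a light-dependent G protein or calcium assay needed to show that it signals.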